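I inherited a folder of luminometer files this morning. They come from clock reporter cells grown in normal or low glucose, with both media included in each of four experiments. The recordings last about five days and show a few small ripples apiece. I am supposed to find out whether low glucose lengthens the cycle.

My instinct is to time the peaks, but small ripples can change shape, shifting each landmark differently. Troughs could give the opposite answer, just as significantly.

I'll detrend, fix one window, and get five periods per trace from a damped cosine fit and the mean spacings of peaks, troughs, rising mean-crossings and falling mean-crossings. Each gets its own Bonferroni-corrected permutation test, shuffled within experiments. Averaging would bury disagreement.

If the signs match, I'll give the direction and range. One isolated effect stays tentative. If significant results point both ways, I'll write "unresolved."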